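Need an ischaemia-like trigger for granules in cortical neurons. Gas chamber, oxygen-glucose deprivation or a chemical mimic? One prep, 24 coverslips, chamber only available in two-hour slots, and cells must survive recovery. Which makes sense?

Use oxygen-glucose deprivation in the chamber. It is the closest match to ischaemia and fits your slot, whereas hypoxia with glucose present may do little in two hours.

1. Deoxygenate glucose-free, bicarbonate-buffered salt solution with 95% nitrogen/5% CO2 for about 30 minutes before your slot, and warm it to 37°C.
2. Save the conditioned medium, then rinse the neurons gently twice, since residual glucose blunts the response.
3. Run 30 and 60 minute exposures back to back. For cultures older than about two weeks, use 20 and 40 minutes, as they are more vulnerable to excitotoxicity.
4. Assign six coverslips to each duration. Fix two immediately, return four to conditioned medium, and fix pairs at one and 24 hours. Granules can appear during early recovery, so the one-hour pair matters.
5. Use six as matched shams, with identical washes but glucose and air, and two as positive controls (0.5 mM sodium arsenite, 30–60 minutes). Keep four for an adjusted exposure.

Stain for G3BP1 and MAP2 with DAPI, and choose the shortest exposure that gives granules with intact dendrites and nuclei at 24 hours.

If chamber access falls through, brief 2-deoxyglucose plus azide is a reasonable substitute, though it needs its own survival titration. Cobalt chloride mainly mimics HIF signalling, so it is a poor fit here.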